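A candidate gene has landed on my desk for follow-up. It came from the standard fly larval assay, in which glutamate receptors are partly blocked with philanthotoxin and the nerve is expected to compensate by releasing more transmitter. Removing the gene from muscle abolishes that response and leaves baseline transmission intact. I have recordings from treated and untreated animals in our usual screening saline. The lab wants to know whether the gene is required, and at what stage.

The first thing I need is the saline recipe. Screens generally use 0.3–0.5 mM calcium, whereas the animal is assumed to have about 1.5 mM. Potentiation that is wholly missing in the former can be present in the latter. I am tempted to read a muscle site and an intact baseline as signs of failed induction, but both also fit a response that starts normally and cannot be expressed in low calcium.

The experiment that matters most is thus a repeat at 1.5 mM. I need test and control genotypes, with and without toxin, at the original magnesium concentration. It has to be two-electrode voltage clamp, or nonlinear summation of the large potentials could disguise a defect.

Next comes the arithmetic. I take quantal content as average evoked size over average miniature size, then compare treated with untreated within each genotype and calcium level. With miniatures at half size, I am looking for twice the quanta. I also cannot assume the baseline stays normal in higher calcium.

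If low and high disagree, I will step through 0.5, 0.7 and 1.0 mM, since the changeover could be sudden.

To get at the stage, I will let the toxin act at 0.3 mM and record as soon as the bath reaches 1.5 mM. Induction takes seconds to minutes, so waiting would blur the answer. Complete compensation would favor normal induction. A GluRIIA background gives me an independent check, because induction there happens in the living larva. Seeing compensation only in the high-calcium bath would again point toward expression.

I shouldn't predict the outcome. The known recoveries are unexplained and belong to one pathway, while other mutants fail regardless. If mine always fails beside compensating controls, I can call it required over that range without naming a stage. If it recovers and passes the switch, its loss makes expression calcium-sensitive. Today I can report only a block at the screening concentration, with induction and the physiological requirement still untested.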